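# Growing heavy Acinetobacter baumannii biofilm on glass

In crystal violet assays on glass, *Acinetobacter baumannii* forms much more biofilm at 24 hours from a static starter culture than from a shaken one. Diluting both to the same optical density does not erase the difference. When an inhibition or removal assay needs a strong untreated signal, grow the starter without shaking.

The effect holds in the reference strain ATCC 17978 and in several multidrug-resistant clinical isolates, for stained biomass in low-salt LB at 37°C. It is not established for plastic surfaces, older biofilms or other species. A static starter does not guarantee heavy biofilm, since clinical isolates can stay well below the reference strain.

The cause is unknown. Static cultures can accumulate quorum-sensing signals, which might prime the cells, but this has not been shown to cause the difference. Oxygen supply, growth phase or clumping could also explain it, so keep the starter's medium, vessel, volume, age and mixing constant. Compare treatments only within one starter condition.

For a workable assay, grow the starter in LB for 24 hours at 37°C. Dilute it directly to an OD600 of 0.05 in low-salt LB (1% tryptone, 0.5% yeast extract, 0.5% NaCl). The starter volume is 0.05 times the final volume, divided by the measured OD600. Hold 18 × 18 mm glass coverslips vertically in 3 mL per well of a 12-well plate, and incubate for 24 hours at 37°C. Dry the coverslips, stain with 0.04% crystal violet for 20 minutes, and wash several times with distilled water. Release the dye with 33% acetic acid and read at 600 nm.

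To check the gain in your setup, split one culture into static and shaken 24-hour starters, dilute both to OD600 0.05, and compare blank-corrected staining at 24 hours on three separate days. If static is consistently higher, adopt it. Otherwise, use the more reproducible starter. If you cannot run the check, use static starters.

Choose the starter according to the job:

- If you are extending a series begun with shaken starters and the signal is adequate, keep shaking so that the results stay comparable.
- If your biofilm is too thin, switch to static starters and repeat the untreated controls along with the treatments.
- If you are setting up a new assay on glass and want heavy biofilm, grow every starter without shaking.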